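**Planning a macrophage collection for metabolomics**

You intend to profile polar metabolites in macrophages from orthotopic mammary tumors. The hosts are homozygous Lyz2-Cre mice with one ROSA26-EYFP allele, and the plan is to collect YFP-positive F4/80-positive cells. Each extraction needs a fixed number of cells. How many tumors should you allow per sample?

Lyz2-Cre can leave many tumor myeloid cells unlabeled. In one mammary model with these allele doses, YFP marks nearly all alveolar macrophages but roughly half of tumor macrophages and monocytes. Tumor neutrophils, in mice also carrying stabilized β-catenin, reach only about a fifth, below their lung share. Requiring YFP could therefore halve your harvest.

Labs get differing results, so stain about three endpoint tumors, gate live macrophages by surface markers, and measure their YFP against macrophages from a Cre-negative tumor. If labeling is high, budget from that fraction. Otherwise, try antibody-based sorting and budget from those counts.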